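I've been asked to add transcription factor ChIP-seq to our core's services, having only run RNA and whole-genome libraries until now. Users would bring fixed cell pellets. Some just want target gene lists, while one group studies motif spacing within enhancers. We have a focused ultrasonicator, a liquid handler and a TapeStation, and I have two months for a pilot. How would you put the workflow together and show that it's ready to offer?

I'd offer standard sonicated ChIP with ligation libraries made from purified DNA, which reuses your whole-genome skills and covers gene lists. Treat motif spacing as a separate tier, since sites closer than about 100 bp usually need ChIP-exo or ChIP-nexus.

1. In week 1, set the submission rules. Ask for 10 million cells per IP, fixed in 1% fresh formaldehyde for 10 minutes, quenched and snap-frozen. Require at least two biological replicates, a spare pellet and a ChIP-validated antibody.

2. In weeks 1 and 2, run a shearing time course, aiming for mostly 150 to 400 bp, and the short end for spacing work. Reverse crosslinks and purify before using the TapeStation, and repeat this for each new cell type.

3. In weeks 3 and 4, run CTCF and one user's factor in a line with ENCODE data, such as K562. Use 2 to 5 µg of antibody overnight with magnetic protein A/G beads, saving 1 to 2% as input. Look for at least tenfold CTCF enrichment by qPCR at positive over negative loci.

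4. In weeks 5 and 6, make libraries from 1 to 10 ng with diluted adapters and 8 to 12 cycles. Sequence 25 to 30 million pairs each, including inputs. Automate cleanups first and keep IPs manual for now.

5. In weeks 7 and 8, have a colleague repeat the protocol while you run nf-core/chipseq and IDR. Deliver tracks, peaks, motifs, QC and candidate target genes.

Set pass criteria beforehand. I'd want FRiP above 1% (well above 10% for CTCF), a non-redundant fraction above 0.8, IDR rescue and self-consistency ratios below 2, a centred motif and recovery of most strong ENCODE peaks. For the spacing group, check that forward read starts fall left of isolated motifs and reverse starts fall right. Then test known site pairs at their distances of interest, and outsource ChIP-exo initially if those merge.

On-bead tagmentation is useful for scarce cells when gene lists are enough. Keep the spacing group on ligation, because tagmentation can favour longer inserts and put both strands' starts on both sides of a site, blurring its position. CUT&RUN suits users with unfixed cells. Freeze a large control batch to run alongside every job, so you can distinguish sample failures from your own.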